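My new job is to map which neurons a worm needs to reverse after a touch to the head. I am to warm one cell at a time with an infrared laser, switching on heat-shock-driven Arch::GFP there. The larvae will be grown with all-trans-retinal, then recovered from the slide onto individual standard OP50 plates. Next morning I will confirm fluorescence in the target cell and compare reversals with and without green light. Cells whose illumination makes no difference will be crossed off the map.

Crossing off a cell requires confidence that I silenced it, and those recovery plates undermine that. Heat-shock Arch worms that leave retinal within 3 hours of induction show no light-induced paralysis, whereas about 90% stop if feeding continues. Growing up on retinal does not protect them. Nor would my fluorescence check warn me, since tagged Arch glows without its cofactor. I could end up discarding every neuron in the circuit.

So I need recovery plates seeded with OP50 containing 500 µM retinal. I also need to allow 12–24 hours before testing, because function lags well behind visible GFP.

Could I use standard plates later? Withdrawal at 24 hours works in one tagged line, but laser induction of a single larval cell may behave differently. Before adopting any such shortcut, I would target a neuron already known to affect reversals and compare continuous retinal, no retinal and the shortcut, with about 15 animals each, scored at my assay time.

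For this map, every animal goes from the slide onto retinal and stays there through testing at 18 hours.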